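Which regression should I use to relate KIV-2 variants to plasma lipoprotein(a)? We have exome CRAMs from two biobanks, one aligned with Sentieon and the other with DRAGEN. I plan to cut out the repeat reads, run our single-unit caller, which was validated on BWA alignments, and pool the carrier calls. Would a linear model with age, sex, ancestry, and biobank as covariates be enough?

Fix the carrier calls before choosing a model. Each biobank's alignment decided which reads landed in KIV-2, and realigning that slice neither retrieves missing reads nor removes those from neighboring kringles. A biobank covariate cannot repair misclassified carriers. Group each complete CRAM by read name, convert to paired FASTQ, and remap genome-wide with your validated BWA version, options, and reference. Then extract and call. Evidence on particular aligners is limited, so you can process a subset from each biobank both ways, skipping the full remap only where calls match.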